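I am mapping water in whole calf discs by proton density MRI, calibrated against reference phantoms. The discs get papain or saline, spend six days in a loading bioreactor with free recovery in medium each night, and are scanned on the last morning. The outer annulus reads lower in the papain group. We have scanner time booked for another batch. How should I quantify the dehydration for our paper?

First establish which group changed. Cultured control annulus can gain water, so papain discs may read lower while remaining near native hydration.

Randomize discs from each calf to saline, papain or scanning on dissection day, keeping washing and calibration identical. Estimate all three outer annulus differences, accounting for calf, with multiplicity-adjusted intervals. Claim dehydration only if papain falls below fresh tissue. If saline rises and the papain minus fresh interval fits within a preset margin, report absent swelling. Findings vary between laboratories, so check your own saline minus fresh difference.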